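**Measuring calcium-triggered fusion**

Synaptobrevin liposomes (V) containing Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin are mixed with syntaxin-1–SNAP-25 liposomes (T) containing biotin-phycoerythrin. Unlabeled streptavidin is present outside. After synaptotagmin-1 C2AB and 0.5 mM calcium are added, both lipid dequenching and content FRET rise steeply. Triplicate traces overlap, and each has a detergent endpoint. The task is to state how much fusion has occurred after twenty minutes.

These amplitudes cannot yet answer the question. With C2AB, both signals can be strong in this arrangement and much weaker when the probes trade places. Replicates repeat any such bias, and external streptavidin guards only against leakage.

Prepare a second pair, with the lipid dyes and Cy5-streptavidin in T and biotin-phycoerythrin in V. Load each content probe at 4 µM. Confirm that corresponding batches match in lipid concentration, protein incorporation, size and probe spectra with and without detergent, since unequal batches can mimic a labeling effect. Run both pairs side by side at 0.25 mM lipid per population, across independent preparations. Include 5 µM external streptavidin, except in the detergent calibration of the content signal.

Report each orientation separately. If they differ beyond preparation variability, neither value nor their average is the extent of fusion. Lipid transfer and repeated fusion by a few liposomes are plausible but unproven causes. Agreement supports fusion, although calibration is still needed: at 1.5 mol% of each dye, one complete round between equal-sized liposomes gives only about 15–20% of maximal dequenching.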